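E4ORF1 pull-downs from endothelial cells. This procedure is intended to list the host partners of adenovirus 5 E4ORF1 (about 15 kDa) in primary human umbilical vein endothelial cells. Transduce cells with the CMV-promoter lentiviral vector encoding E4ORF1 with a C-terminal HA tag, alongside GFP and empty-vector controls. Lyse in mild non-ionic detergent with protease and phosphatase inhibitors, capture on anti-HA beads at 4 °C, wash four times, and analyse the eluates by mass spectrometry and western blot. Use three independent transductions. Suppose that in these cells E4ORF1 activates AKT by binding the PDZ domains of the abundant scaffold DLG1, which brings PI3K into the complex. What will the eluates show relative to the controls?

Let's follow one E4ORF1 molecule as it leaves the ribosome. It folds and encounters DLG1, whose PDZ domains recognise a short motif at the extreme C terminus of a partner. The last hydrophobic side chain fits into a pocket, and the free terminal carboxylate binds a conserved loop. Native E4ORF1 ends in just such a motif. Our molecule continues into the HA tag, so its motif is now internal and the required carboxylate has become a peptide bond.

Could DLG1's abundance make up for that? Binding would have to remain strong enough to assemble the complex and survive four washes. Some PDZ domains accept internal motifs, but these generally need special structures that an appended tag is unlikely to supply. We should expect near-complete loss of binding. Our molecule therefore spends its time in the cell without recruiting DLG1 or activating AKT by this route.

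Next come lysis and washing. Could a real complex fall apart here? Weak partners might, but cold, mild detergent is a reasonable choice, and gentler handling cannot preserve a complex that never formed. Meanwhile, the exposed HA tag binds the beads well, so the experiment looks technically successful.

We could move the tag to the N terminus, though we should ask whether that would also impair such a small protein. It would have to disrupt folding or assembly, which is much less likely with a short tag and flexible linker, and it leaves the PDZ motif free.

We therefore expect plenty of E4ORF1-HA in the eluates, perhaps with some PDZ-independent partners, but DLG1 and the PI3K it recruits will be at or near the GFP and empty-vector background in all three transductions. That would be a false negative. We should use N-terminal HA with the native C terminus intact, confirm that it raises phospho-AKT in starved cells as untagged E4ORF1 does, and include a PDZ-motif mutant as the specificity control.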